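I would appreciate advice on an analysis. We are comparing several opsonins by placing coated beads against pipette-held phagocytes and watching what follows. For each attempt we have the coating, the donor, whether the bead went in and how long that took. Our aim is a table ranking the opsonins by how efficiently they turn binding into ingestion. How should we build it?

Build it from a suspension experiment, because hand delivery can make a weak opsonin look strong. Your recordings describe how ingestion proceeds.

Let cells mix freely with fluorescent beads at matched opsonin densities, and chill before uptake levels off. Divide each sample, adding a quencher that reaches only external beads to one portion. Measure background-subtracted mean fluorescence over all phagocytes with quencher (Q) and without (U). Determine r, the fraction of free-bead fluorescence surviving quenching. Within each donor, sort opsonins by (Q/U − r)/(1 − r), which estimates the proportion of cell-associated beads actually ingested.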